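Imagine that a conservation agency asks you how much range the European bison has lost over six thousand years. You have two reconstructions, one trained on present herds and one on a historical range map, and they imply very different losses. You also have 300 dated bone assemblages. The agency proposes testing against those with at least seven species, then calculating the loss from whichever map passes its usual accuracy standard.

Every assemblage belongs to a place, so choosing assemblages means choosing which parts of the map get examined. Suppose the rich ones, with or without bison, lie mainly inside predicted range. Discard the others and you lose both correct rejections and missed occurrences. Sensitivity and precision can go up while specificity, AUC and the true skill statistic go down. Your map could fail the agency's standard because of the cutoff, and the loss estimate would change with it.

We have only limited evidence on how often this happens, so look. Freeze thresholds using modern data. Ask whether rich sites are more often predicted suitable, taking presences and absences separately. Then compare both maps at each minimum from one to seven, tracking counts and prevalence and stopping if either class dwindles.

Favour sensitivity, F2 and Sørensen, but check modern fit, fossil discrimination and a bison-everywhere baseline, because an overgenerous past range exaggerates loss. Make sure the historical map did not use your bones. If one reconstruction stays ahead, calculate the loss from it. If they trade places, give the agency both estimates.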